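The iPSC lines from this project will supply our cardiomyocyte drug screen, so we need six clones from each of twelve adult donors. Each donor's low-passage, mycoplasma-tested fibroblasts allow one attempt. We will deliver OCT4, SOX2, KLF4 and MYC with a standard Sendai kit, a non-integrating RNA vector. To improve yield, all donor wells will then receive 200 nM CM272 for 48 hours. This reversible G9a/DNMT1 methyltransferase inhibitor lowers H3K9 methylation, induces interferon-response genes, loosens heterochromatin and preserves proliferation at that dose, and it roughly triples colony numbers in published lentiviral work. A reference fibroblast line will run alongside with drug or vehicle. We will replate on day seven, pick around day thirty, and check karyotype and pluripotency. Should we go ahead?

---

Will a threefold gain with lentivirus carry over to Sendai? Looser heterochromatin should help the four factors reach their targets however they are delivered. But CM272 also induces interferon-response genes, and the two vectors differ in their exposure to that. Once integrated, a lentivirus is transcribed like a host gene. Sendai remains cytoplasmic RNA and must keep copying and transcribing itself to supply the factors. Interferon-induced proteins degrade viral RNA and inhibit its translation, so the drug could suppress the source of reprogramming just as it is becoming established.

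Does adding it after transduction, for only 48 hours, avoid this? Entry would be complete, but amplification would still be under way. The drug is reversible, yet antiviral proteins outlast washout, and a cell that loses the vector cannot recover it. Sendai does have its own interferon antagonists, so failure is not certain, but I cannot assume they will overcome a response induced by a separate route.

Could the drug instead harm yield by slowing division? Proliferation is preserved at this dose, so I can dismiss that. Might DNMT1 inhibition leave lasting damage in the clones? Some methylation could be lost over one or two divisions, but reprogramming remodels methylation far more extensively, so this would not decide the matter.

Would the reference line protect the donors? It runs alongside them, so its colony counts would arrive after all twelve single attempts had been treated. And is the extra yield needed? For illustration, 100,000 cells reprogramming at a modest 0.05 percent give fifty colonies, comfortably above six. Tripling that adds little, whereas a tenfold loss would leave too few.

I would not go ahead with CM272 in the donor wells. I think reduced yield through suppression of Sendai is a substantial risk, though its size is uncertain. Reprogram the donors with the standard kit alone, and confine the drug versus vehicle comparison to the reference line, where a poor result costs no irreplaceable cells.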